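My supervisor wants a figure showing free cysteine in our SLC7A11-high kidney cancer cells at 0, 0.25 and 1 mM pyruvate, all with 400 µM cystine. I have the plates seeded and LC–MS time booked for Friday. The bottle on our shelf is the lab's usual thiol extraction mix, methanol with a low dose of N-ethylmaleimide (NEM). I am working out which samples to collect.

With that bottle, I could get a flat dose response even if pyruvate sequestered much of the cysteine. Their binding is reversible, and however gently NEM removes the free portion, the bound portion replenishes it. For the figure, I need uncapped 80% methanol extracts. I will measure 1DC and 3GC, cysteine's lasting products with cellular triose phosphates, and plot their ratios to labelled standards relative to zero pyruvate. I will label them as surrogates and check for changes in triose phosphates and export. Any NEM wells belong under “total available cysteine”.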